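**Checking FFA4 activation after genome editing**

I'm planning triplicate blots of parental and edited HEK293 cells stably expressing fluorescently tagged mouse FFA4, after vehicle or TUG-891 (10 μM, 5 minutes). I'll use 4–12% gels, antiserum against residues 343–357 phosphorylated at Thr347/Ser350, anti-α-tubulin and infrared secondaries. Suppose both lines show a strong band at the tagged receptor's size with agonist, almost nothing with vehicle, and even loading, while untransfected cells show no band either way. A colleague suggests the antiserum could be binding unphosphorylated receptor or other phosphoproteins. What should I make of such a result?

Your colleague's two possibilities predict different things in the control lanes. Vehicle and agonist samples from the same line should contain essentially the same amount of receptor, since five minutes is too short for appreciable synthesis. If the antiserum bound unphosphorylated receptor well, you would see a substantial vehicle band. To explain your result, agonist would have to increase receptor recovery or epitope exposure many times over, which is implausible after denaturing electrophoresis. Any such binding can be no greater than the faint vehicle signal.

Other phosphoproteins need a little more thought, because untransfected cells lack both the receptor and the signalling it triggers. They exclude a constitutive cross-reacting protein, or one induced by TUG-891 independently of FFA4, but not strictly one phosphorylated downstream of the receptor. That protein would have to resemble the phosphopeptide, respond strongly in both lines and happen to migrate with the tagged receptor. This is a considerable coincidence compared with the expected phosphorylation of an overexpressed receptor carrying the very sequence used for immunisation.

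The difference that may not cancel is receptor abundance between lines. Tubulin establishes equal cell protein, but two stable lines could easily differ twofold in FFA4. That would matter if you compared their band intensities, although it cannot create the agonist response within either line.

I would take the result as good evidence that TUG-891 induces FFA4 phosphorylation at the Thr347/Ser350 epitope in both lines, so the receptor still responds to agonist after editing. Your existing controls answer the objection adequately. The blot does not separate the two residues or establish that downstream signalling is intact. If you also want to claim equal phosphorylation in the two lines, normalise to total receptor using an antibody against the tag in the second infrared channel.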